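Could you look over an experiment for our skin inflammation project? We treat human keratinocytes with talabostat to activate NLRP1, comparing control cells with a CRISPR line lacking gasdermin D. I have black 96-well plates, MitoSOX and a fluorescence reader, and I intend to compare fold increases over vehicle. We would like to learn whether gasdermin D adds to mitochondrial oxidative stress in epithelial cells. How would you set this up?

I would duplicate your entire layout, vehicle wells included, and give one copy 5 mM glycine. Your control cells can rupture and stop contributing signal, making their response look deceptively small. Glycine keeps cells from breaking apart while gasdermin pores continue to act. Start it an hour before talabostat and include it in all subsequent solutions.

First establish that it protects keratinocytes, because the limited evidence comes from mouse macrophages. Assay lactate dehydrogenase in medium collected before staining, using 100 × (sample − vehicle)/(fully lysed − vehicle). You need protected controls to release about as little as knockouts. Reduce the treatment time or concentration until they do.

Then apply 2 µM MitoSOX for 30 minutes at 37°C, wash carefully and measure at 510/580 nm. Calculate blank-corrected fold increases over each matching vehicle group, and test the genotype-by-glycine interaction by two-way ANOVA across separate experiments. Controls overtaking knockouts under glycine would suggest a contribution previously obscured by lysis. Image the wells too, since nuclear dye, detachment and apoptosis can still distort the comparison.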